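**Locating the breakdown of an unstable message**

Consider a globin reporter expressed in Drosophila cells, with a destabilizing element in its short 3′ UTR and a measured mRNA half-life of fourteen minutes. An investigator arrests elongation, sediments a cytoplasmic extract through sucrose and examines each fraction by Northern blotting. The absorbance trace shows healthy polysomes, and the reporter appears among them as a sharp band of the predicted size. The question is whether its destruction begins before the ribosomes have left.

Answering this requires changing the mixture of molecules in the sample. In growing cells, new transcripts constantly renew the full-length pool, whereas intermediates exist only briefly. Arresting ribosomes does not stop this renewal, and loading more RNA does not alter the proportions. A short transcriptional shutoff does alter them, because older molecules pass into decay and no new ones take their place.

The length of the shutoff is the central choice. After time t, the full-length fraction remaining is approximately 2^(−t/half-life). One half-life retains half of it, while four remove about 94%. Begin with one half-life between stopping transcription and stopping ribosomes.

1. Bring the culture to 5 µg/mL actinomycin D and incubate for fourteen minutes. Elongation need not be slowed beforehand.
2. With the first drug still present, add emetine to 100 µg/mL and incubate for ten minutes. Its irreversible block prevents ribosome runoff.
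3. Harvest into hypotonic lysis buffer containing 0.2% Triton X-100, and remove the debris.
4. Resolve the extract on a 15–40% sucrose gradient and blot RNA from each fraction.
5. Hybridize separately to the 5′ and 3′ portions of the coding region. Truncated polysomal RNAs that retain only the 3′ portion indicate degradation advancing behind ribosomes.
6. Repeat with a shorter interval and with emetine alone. Adopt the condition that best favors fragments over intact RNA while preserving sufficient signal.

Interpretation depends on controls. The polysome absorbance profile should be unaffected by actinomycin D. Five minutes of harringtonine at 2 µg/mL, used in place of emetine, should shift actively translated RNA toward the top of the gradient. If the destabilizing element is a microRNA site, mutating it should greatly reduce the fragments.

The enrichment has only narrow, qualitative support, which makes step 6 important. Long 3′ UTRs make fragments difficult to separate from intact RNA, and the procedure is untested for stable messages, where prolonged shutoff could disturb translation. Deliberately enriched fragments measure neither steady-state abundance nor the speed of decay.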